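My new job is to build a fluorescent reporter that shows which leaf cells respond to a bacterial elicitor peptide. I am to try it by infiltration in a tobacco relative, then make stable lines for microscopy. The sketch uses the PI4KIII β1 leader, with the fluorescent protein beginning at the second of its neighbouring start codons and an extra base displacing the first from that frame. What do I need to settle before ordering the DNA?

A quick image from this construct would have me counting resting cells as responders. With just a frameshift, this leader gives visible fluorescence in unelicited, agroinfiltrated Nicotiana benthamiana, presumably from ribosomes slipping past the first start.

Could I get away with one more change? A Kozak context alone still leaks, and a 21-nucleotide spacer alone leaves a dim signal. Context, a 15-nucleotide spacer and the frameshift together remove visible resting GFP while preserving induction.

So I need all 576 nucleotides, with a strong Kozak context right before the first start. Five histidine codons and one thymine go between the starts, making 19 nucleotides with the original three. My reporter begins at the second start. I must inspect the join for stray starts and for first-frame stops before the reporter.

Even then, infiltrated leaves can contain some resting protein. I will judge tightness in the stable lines, blotting mock and treated tissue and checking that protein climbs without the mRNA following. I am ordering the version with all three changes.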